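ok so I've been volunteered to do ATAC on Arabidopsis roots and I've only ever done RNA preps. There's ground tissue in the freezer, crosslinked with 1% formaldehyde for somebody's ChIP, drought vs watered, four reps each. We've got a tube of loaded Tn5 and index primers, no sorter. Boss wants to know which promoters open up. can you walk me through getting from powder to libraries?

Fixed powder can work without a sorter. You'll isolate nuclei, tagment, reverse the crosslinks and amplify. Pilot one sample first, since fixed material is less predictable.

Keeping everything cold, suspend about 200 mg of powder in 10 ml of 20 mM MOPS pH 7, 40 mM NaCl, 90 mM KCl, 2 mM EDTA, 0.5 mM spermidine and protease inhibitors. Filter through 40 µm mesh and spin at 1,200 g for 10 minutes. Wash twice in 10 mM Tris pH 8, 0.25 M sucrose, 10 mM MgCl2 and 0.5% Triton X-100 to lyse organelles, which otherwise soak up reads. If debris is heavy, spin through the same buffer with 1.7 M sucrose at 16,000 g for 10 minutes. Rinse in tagmentation buffer and count with DAPI.

Tagment 50,000 nuclei in 50 µl of 10 mM Tris pH 7.5, 5 mM MgCl2 and 10% dimethylformamide for 30 minutes at 37°C. Try 1, 2.5 and 5 µl of Tn5 in the pilot. Include an extra 2.5 µl reaction at 55°C, which can improve promoter signal in fixed human nuclei but may not in plants. After tagmentation, add an equal volume of 100 mM Tris pH 8, 400 mM NaCl, 20 mM EDTA, 1% SDS and 0.4 mg/ml proteinase K, leave overnight at 65°C, then column purify.

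Amplify with NEBNext High-Fidelity mix and your index primers, starting with 72°C for five minutes, which fills the gaps Tn5 leaves and is essential. Follow with 98°C for 30 seconds, then 10 to 12 cycles of 98°C for 10 seconds, 63°C for 30 seconds and 72°C for a minute. Clean with 1.2x SPRI beads and expect roughly 200 to 800 bp fragments, often without a clear nucleosome ladder.

Sequence the pilot shallowly and compare enrichment at transcription start sites and the share of organelle reads. If enrichment is flat throughout, switch to fresh roots. Otherwise, process drought and watered samples together under the best condition, include tagmented naked DNA as a bias control, and aim for 30 million pairs each. Compare promoter counts in DESeq2. Do ask whether the powder ever thawed, and save some for RNA or ChIP follow-up.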